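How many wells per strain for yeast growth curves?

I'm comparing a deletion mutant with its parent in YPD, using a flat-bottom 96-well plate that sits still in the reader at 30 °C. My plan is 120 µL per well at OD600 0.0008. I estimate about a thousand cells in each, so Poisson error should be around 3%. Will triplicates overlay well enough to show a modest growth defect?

Raise your starting OD600 to about 0.01 and your volume to 200 µL before worrying about replicate number. Use log-phase cells, and base the dilution on a standard spectrophotometer reading.

Your Poisson estimate describes how many cells enter a well, but the signal also depends on where they land. Yeast sink and bud in place, so a thousand founders become scattered microcolonies. The beam crosses only part of the floor and meets a different pattern in every well, making identical cultures give visibly different curves. With enough cells you get an unbroken lawn, and any patch represents the rest. The extra volume helps prevent mounds at the center and rim.

These amounts are not universal thresholds, so test them on your reader. Set up at least four wells each at, say, 0.003, 0.01 and 0.03. Leave shaking off, since it can clump cells, and read every 15–30 minutes. Look at the well bottoms the next day, then compare your strains at the lowest density where the lawn is uniform and the traces coincide.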